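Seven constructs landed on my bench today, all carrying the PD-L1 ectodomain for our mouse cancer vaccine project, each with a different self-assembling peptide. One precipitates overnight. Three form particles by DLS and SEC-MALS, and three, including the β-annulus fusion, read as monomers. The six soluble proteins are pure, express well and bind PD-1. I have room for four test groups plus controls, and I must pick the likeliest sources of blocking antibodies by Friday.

Only the precipitating construct has earned rejection. A fusion can appear monomeric by both methods and still substantially outperform unfused antigen, so ranking by size could cost me the winner. I will give two places to apparent monomers and spread all four across peptide types.

To choose among them, I can immobilize PD-1 on an SPR chip, inject each fusion and unfused PD-L1 at 200 nM for two minutes, and watch dissociation for fifteen. Plotting ln(R/R0) against time, with R0 the response when dissociation starts, gives a slope of −koff for simple binding. Any slowing may be slight, so I need about six repeats. With spare mice, I would also inject comparably labeled fusion and unfused protein into opposite footpads and image the popliteal nodes through at least 72 hours, since the first day's ranking can reverse.

Support for both hints is thin, so they can only promote candidates. Blocking activity and titers will decide, against unfused PD-L1 with identical boundaries, dose and adjuvant. Afterward I will check whether either hint tracked the outcome.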